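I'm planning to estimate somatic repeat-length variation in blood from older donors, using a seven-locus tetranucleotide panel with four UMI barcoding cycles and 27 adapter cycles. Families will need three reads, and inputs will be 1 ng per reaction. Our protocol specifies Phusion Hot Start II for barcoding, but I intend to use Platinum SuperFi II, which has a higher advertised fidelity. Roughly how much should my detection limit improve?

Best answer: Your forecast uses a score for one type of error to predict a different type. When errors arise by separate routes, being good at avoiding one need say nothing about the other. And any error introduced as a molecule is first tagged may be shared by all the reads bearing that tag, making it look original.

Fidelity scores concern wrong bases. Your detection limit depends on stutter, in which strands slip and gain or lose whole repeats. A barcoding slip that takes over a family looks just like a somatic mutation, so assuming a lower background would lead you to overstate variation, especially contractions.

Provisionally, expect the background to get twice as bad: around 3% of consensus reads one repeat short, against about 1.5% with Phusion. You couldn't deduce this from their designs, since each has proofreading and a DNA-binding domain, and it remains unexplained. The SuperFi II figure is also quite variable. Don't count on four cycles being too few to matter. That enzyme choice can shift even raw stutter more than the adapter enzyme does, and consensus keeps the proportionate difference.

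Stay with Phusion unless your own measurements favour something else. Test candidates on the same known single-source DNAs with a single adapter enzyme, scoring one-repeat losses, one-repeat gains and other errors separately per locus, before and after consensus. Base the detection limit on those values, and remeasure with each new lot.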